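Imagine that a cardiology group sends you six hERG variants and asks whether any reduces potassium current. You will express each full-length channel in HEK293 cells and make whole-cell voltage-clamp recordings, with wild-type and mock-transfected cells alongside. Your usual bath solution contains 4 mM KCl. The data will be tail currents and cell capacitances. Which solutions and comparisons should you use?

Some of you will remember that external potassium can decide whether hERG looks active at all. That problem arises in growth rescue of yeast lacking Trk1 and Trk2. The channel supports those cells at 5 and 10 mM KCl but not below 2 mM, so selecting at 1 mM makes even wild type seem dead. The finding rests on a single strain and labs don't all agree, which is why anyone using that assay should titrate against empty vector in their own system.

Now look at what we are measuring today. We have a mammalian cell, we control its voltage, and we record the current directly. Nothing depends on a cell gathering enough potassium to divide. The yeast growth threshold therefore has no bearing on our bath, and 4 mM is an ordinary concentration for recording hERG.

So keep your standard solutions, and use the same ones and the same voltage protocol for every construct. Divide tail current by capacitance, use the mock-transfected cells to judge background, and compare each variant with wild type.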